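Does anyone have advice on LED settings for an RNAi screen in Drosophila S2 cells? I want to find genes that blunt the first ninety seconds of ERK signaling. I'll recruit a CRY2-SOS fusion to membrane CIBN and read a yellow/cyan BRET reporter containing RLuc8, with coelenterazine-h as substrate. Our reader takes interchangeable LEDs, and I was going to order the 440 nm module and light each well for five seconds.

Get the 490 nm module, plus a filter that removes 440 nm. In HeLa cells, the exposure you describe makes this kind of reporter lose cyan emission and gain ratio with no switch installed. Recovery of the luminescence takes up to two minutes. Should S2 cells behave likewise, a knockdown that blocks ERK could still appear to respond, and you would miss the hit.

The luciferase reaction itself is what dims. Perhaps the substrate absorbs light and briefly alters the enzyme, or perhaps light destroys substrate that is then resupplied.

CRY2 works at 490 nm, so try a lone 100 ms flash at 55 µW/cm² and look for mCherry-tagged CRY2-SOS moving to the cell edge. Next, give that flash to S2 cells containing reporter and substrate but no CRY2. Watch both colors and the ratio from baseline through three minutes after the flash. If the ratio budges, use less light and redo both tests. Screen at the 490 nm setting that recruits SOS while those control wells stay quiet.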